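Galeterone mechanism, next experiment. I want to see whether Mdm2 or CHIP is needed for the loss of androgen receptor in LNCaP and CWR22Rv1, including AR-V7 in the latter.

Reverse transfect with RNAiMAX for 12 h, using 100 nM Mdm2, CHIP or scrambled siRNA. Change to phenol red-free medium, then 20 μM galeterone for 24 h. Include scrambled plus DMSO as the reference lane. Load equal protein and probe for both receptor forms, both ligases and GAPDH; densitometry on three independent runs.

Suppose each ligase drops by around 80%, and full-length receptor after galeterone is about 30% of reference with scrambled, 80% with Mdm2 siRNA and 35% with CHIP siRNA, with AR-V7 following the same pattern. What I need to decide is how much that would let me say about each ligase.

Every treated lane is compared with scrambled siRNA plus DMSO, so each value combines the drug's effect with any effect of knockdown on baseline receptor. The question is how large that baseline shift would need to be.

If Mdm2 played no part in the response, galeterone would still leave 30% of the starting receptor. Reaching 80% of reference would then require knockdown alone to raise the baseline about 2.7-fold. Some increase is plausible, but that is a large change within 36 hours, especially for both receptor forms. Mdm2 depletion also activates p53, which tends to lower receptor expression. With a more modest 1.3-fold rise, the drug would leave about 62%, still a substantial rescue.

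For CHIP to conceal an equally strong rescue, its knockdown would have to lower the baseline to about 44% of reference. That is unlikely for removal of a degradative ligase. The more relevant limit is that the remaining 20% of CHIP could still support degradation, so a negative result cannot exclude a role.

A single siRNA at 100 nM can also have off-target effects. The scrambled and CHIP lanes argue against a general transfection effect, and an accidental rescue of this size is less likely than an effect through a known receptor ligase, although a second Mdm2 sequence would secure the attribution.

The result would support Mdm2 being needed for much of the galeterone-induced loss of full-length receptor, and of AR-V7 in CWR22Rv1. CHIP would show no detectable requirement at 80% knockdown, since 35% and 30% are effectively the same by densitometry. Adding a DMSO lane for each ligase siRNA would confirm the baseline and allow the rescue to be quantified. The experiment would not establish that Mdm2 ubiquitinates either form directly or that CHIP is wholly dispensable.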